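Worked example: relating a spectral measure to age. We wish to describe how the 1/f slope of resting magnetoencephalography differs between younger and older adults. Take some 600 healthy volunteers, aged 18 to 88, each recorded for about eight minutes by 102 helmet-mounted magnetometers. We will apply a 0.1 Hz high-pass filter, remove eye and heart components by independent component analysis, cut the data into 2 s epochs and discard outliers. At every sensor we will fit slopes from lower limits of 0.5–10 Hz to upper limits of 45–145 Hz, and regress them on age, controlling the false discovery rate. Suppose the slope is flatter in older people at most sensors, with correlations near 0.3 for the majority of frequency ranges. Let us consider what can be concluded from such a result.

Think first about what your volunteer does for those eight minutes. She settles into the chair, shifts or slumps a little, and may grow drowsy. If older people move more, movement could masquerade as ageing. However, slow head motion mainly adds low-frequency power, which steepens the slope, and the worst jolts leave with the outlier epochs. To explain your result, motion would have to flatten spectra at most sensors, including in fits starting near 10 Hz. That is unlikely, and adjusting for head displacement, if recorded, would check it.

She may also drift out of alert rest. Drowsiness tends to steepen the spectrum, so sleepier young participants could widen the age difference. They would need to be consistently sleepier across some 600 people, and I would expect only a modest contribution in so short a recording. Comparing the first and last few minutes would show its size.

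Throughout, her heart beats and her neck and jaw muscles work, while the sensors add their own noise. Component removal takes out most of the cardiac field, though some remains. Muscle activity and the noise floor matter most towards 145 Hz, where cortical signals are weak, especially if the brain lies farther from the helmet. These could contribute appreciably to the slope, so agreement in fits ending near 45 Hz, and at sensors away from the helmet rim, is the most informative.

You can conclude that the cleaned resting MEG spectrum is flatter in older adults, across most sensors and fitting ranges, with age accounting for roughly 9% of the variance. That meets your descriptive aim, and head movement is an unlikely explanation. Report it as a cross-sectional, sensor-level association. Attributing it specifically to cortex, or to the balance of excitation and inhibition, would need further evidence, including source analysis and adjustment for cardiac and muscle signals.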